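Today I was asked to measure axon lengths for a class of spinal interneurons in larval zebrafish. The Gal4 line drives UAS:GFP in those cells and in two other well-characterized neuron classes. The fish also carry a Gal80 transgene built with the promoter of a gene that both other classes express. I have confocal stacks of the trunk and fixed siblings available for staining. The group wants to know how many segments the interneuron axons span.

The routine answer is to measure every green axon, which assumes that Gal80 silenced both other classes. Expressing the promoter's gene does not guarantee enough repressor to block Gal4. A whole class could still be glowing, and its axons could make my interneurons look longer than they are. This happens in flies. I don't know how likely it is in these fish, so I need to look.

All three classes stay on my scoring sheet. I'll counterstain siblings with class markers, locate the unwanted somata, and strike off a class only if I see that it lacks GFP. I'll also inventory the labeled somata in every fish I measure.

For any class that persists, I'll follow its known axon route first and provisionally assign what remains to the interneurons. Shared longitudinal tracts may defeat this, so an axon that disappears into an inseparable bundle gets no final length.

Finally, I'll confirm the endings with an independent, narrower line, after checking which cells it labels. The segment counts depend directly on those endings.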